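A behavioural scientist might expect a lonely mouse to learn more from watching its neighbours. Yet C57BL/6J mice isolated a day before seeing others receive tones and shocks later freeze less in their own training than group-housed observers do. Nobody knows why. The general point is that preparation can change a subject in ways that uniform testing doesn't undo.

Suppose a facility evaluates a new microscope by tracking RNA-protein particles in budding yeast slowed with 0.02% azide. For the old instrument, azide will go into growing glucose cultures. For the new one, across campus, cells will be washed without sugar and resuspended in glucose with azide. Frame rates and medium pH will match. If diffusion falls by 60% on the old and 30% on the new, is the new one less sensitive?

The reference standard here is alive, and it is prepared in two ways. Living standards retain traces of their handling, so washing may matter to the yeast as housing does to the mouse. As with isolation, intuition gets the direction wrong: the added hardship weakens the response. A sound microscope could be rejected for reporting this accurately.

Azide added directly slows these particles about twice as much as an equal dose after washing, probably because it makes the cell interior more acidic. Delivery alone could thus explain the whole gap. Take growing cultures to both instruments, add 0.02% azide directly at each, and image after 30 minutes alongside untreated cells. Write that delivery method into the acceptance test.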